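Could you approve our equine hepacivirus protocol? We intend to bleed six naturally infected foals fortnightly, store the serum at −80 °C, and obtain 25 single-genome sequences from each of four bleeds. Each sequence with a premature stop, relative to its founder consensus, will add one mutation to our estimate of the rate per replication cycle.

Your tally assumes that related individuals acquired a shared trait separately. Wherever the trait can be inherited, carriers outnumber origins. Here the relatives are one foal's viral genomes, and any stop passed among them will make replication look more error-prone than it is.

Stops aren't always lethal in vivo. In hepatitis C they can persist, probably supported by intact genomes sharing the cell. I'd suspect that in horses too, and stops recurring across bleeds with the same linked mutations would support it.

Change the counting before you run. Look first for APOBEC3-type G-to-A excess at tryptophan codons. Editing produces independent repeats even in small samples, so analyse any such sites apart, merging only those with evidence of shared ancestry. Elsewhere, chance matches among 100 genomes are negligible at ordinary error rates. Combine all four bleeds and score identical stops once per founder lineage in each foal. Leave every sequence in the denominator, and report the unmerged estimate alongside.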